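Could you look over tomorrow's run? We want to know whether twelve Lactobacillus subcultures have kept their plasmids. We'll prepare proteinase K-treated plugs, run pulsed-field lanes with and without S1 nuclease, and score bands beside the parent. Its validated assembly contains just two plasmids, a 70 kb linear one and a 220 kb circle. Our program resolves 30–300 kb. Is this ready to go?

Many people would worry about terminal proteins holding the linear plasmid in the well, but your proteinase K takes care of those.

What I checked next was your reliance on band position to identify each molecule, since two species that migrate together get scored as one. On these gels, a circle can remain in the untreated well and then join a linear plasmid's band once S1 opens it. A band common to both lanes then gives only a minimum count, and you could overlook loss of the circle.

That requires plasmids of similar length, however. You know the parent's full inventory, and its two members differ about threefold, both within your resolving range. The opened circle will run far behind the linear plasmid.

Go ahead as planned. In each S1 lane, score the two plasmids separately against the parent's corresponding bands.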